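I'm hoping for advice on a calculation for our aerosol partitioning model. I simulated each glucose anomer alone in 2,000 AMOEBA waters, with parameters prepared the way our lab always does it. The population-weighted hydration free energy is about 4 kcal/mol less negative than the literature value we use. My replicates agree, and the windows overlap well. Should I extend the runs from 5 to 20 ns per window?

Gaps like yours arise when parameter preparation reduces hydroxyl oxygen quadrupoles to 0.6–0.7, a small-alcohol correction that weakens hydrogen bonding at every glucose hydroxyl. Longer runs cannot repair that.

Check your quadrupoles against the gas-phase originals. If they were reduced, divide each affected component by the factor used, then rerun. Expect a result roughly 5–7 kcal/mol more negative. The experimental value is itself uncertain, so check dilute diffusion too. Don't carry these parameters into droplets above about 0.5 mol/kg without validation, because full quadrupoles make concentrated glucose diffuse even more sluggishly.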